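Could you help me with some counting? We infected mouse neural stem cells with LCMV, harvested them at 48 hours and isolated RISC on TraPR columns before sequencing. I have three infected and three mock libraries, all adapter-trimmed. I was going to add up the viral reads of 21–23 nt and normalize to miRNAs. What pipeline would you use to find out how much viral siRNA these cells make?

Your sum needs one important change. LCMV produces many small RNAs consisting of a non-templated G followed by the start of a viral 5′ end. They appear largely independent of Dicer and come through TraPR, which can even enrich them. Although their main length is 20 nt, the 21-nt forms would land in your total. Here is how to separate them.

1. Combine the mouse genome with complete L and S segments, noting whether the viral sequences already include the extra G.
2. Map 18–32-nt reads with STAR in local mode, because end-to-end mode can lose or conceal that base. Require 16 matched bases, cap the mismatch fraction at 0.1, disable splicing, and set the length-scaled score and match thresholds to zero. The termini resemble each other, so keep multimappers and count each once.
3. Permit up to three soft-clipped bases and add them back when calculating length.
4. Rank viral reads by abundance, showing position, strand, length and extra bases.
5. Flag those starting at any of the four termini with the additional G. On the reverse strand, look for a trailing C in the record. Leave every other terminal read in, since many of your likely siRNAs will be there.
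6. Add the unflagged 21–23-nt reads from both strands, multiply by 1,000,000 and divide by host miRNA reads. Then repeat with flagged reads of that size included.
7. Look for a peak near 22 nt on each strand. Tally 5′ positions modulo 22 by strand, over whole segments and over the terminal 100 nt, and make sure no single sequence creates the leading register. Compare with Dicer-deficient cells if you have them.

If there is no peak, call the result candidate siRNA-sized reads. Show both totals either way, because the filter has thin support and could remove some authentic Dicer products.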